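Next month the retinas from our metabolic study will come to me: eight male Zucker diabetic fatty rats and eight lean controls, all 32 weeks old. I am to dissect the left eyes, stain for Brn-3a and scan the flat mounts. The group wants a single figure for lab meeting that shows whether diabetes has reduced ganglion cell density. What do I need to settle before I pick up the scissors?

My instinct is count over area, but that ratio depends on how much edge I keep. The rat periphery is poor in ganglion cells, and leaving off the outer 30% raises the average by almost a fifth. Diabetic ZDF mounts tend to run small, so the groups may not cover the same ground.

I therefore need a superior mark on every eye. Afterwards I'll graph the areas and examine the rims with the labels hidden. Small but complete retinas would send me to total counts, since they suggest smaller eyes or shrinkage.

For uneven coverage, I'll superimpose the maps at the optic disc, superior up. I can shut the relief cuts by grouping pixels in 1 µm rings, sorting each ring by angle from superior and discarding empty pixels. Each rat then gets one mean density, taken only where all sixteen mounts have tissue.

That number won't speak for the far periphery, and the legend will say so. The figure will have two panels, with shared-region density first and whole-mount density beside it.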